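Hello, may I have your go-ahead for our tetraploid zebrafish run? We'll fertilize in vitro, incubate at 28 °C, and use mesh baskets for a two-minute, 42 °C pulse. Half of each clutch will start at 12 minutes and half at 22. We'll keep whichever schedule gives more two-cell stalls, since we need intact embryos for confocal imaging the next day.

Hello, notice that you're choosing between two separated moments using a score taken long before the outcome you need. Such a score can confirm an effect while missing its cost, and two points reveal nothing about the interval between them.

Both your starts fall at heat-sensitive stages, one during pronuclear approach and the other in early mitosis. The later start should win on two-cell stalls, yet could still leave you mostly deformed specimens.

The gentlest moment lies between them, at about 18 minutes, in a gap of some two minutes after the pronuclei fuse and before prophase. The reason is unknown, and neither the number nor the type of stall will reveal it. Make 18 your default and add 14, 16, 20 and 24 to your comparison. Sort at 35–45 and 50–60 minutes, keeping clean one-cell stalls as well, and let next-day morphology across several clutches decide.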